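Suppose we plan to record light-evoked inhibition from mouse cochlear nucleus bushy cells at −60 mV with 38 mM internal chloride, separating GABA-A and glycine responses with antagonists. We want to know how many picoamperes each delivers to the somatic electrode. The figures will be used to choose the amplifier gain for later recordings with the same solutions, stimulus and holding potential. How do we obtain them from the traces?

Begin with what the electrode collects. For two receptor populations whose currents add, the baseline-subtracted response is:

I_total = g_gly(V − E_gly) + g_GABA(V − E_GABA).

Here g is conductance, V is holding potential and E is reversal potential. Trouble arises when the ratio of these two terms is read as a ratio of conductances. GABA-A currents in this nucleus can reverse 10–15 mV below glycine currents, so the bracketed factors need not cancel. Experience varies among labs, and anyone seeking conductances should check both reversals.

Our figures, however, will set the gain for recordings under identical conditions. The amplifier receives each whole product, driving force included. A current that is small because it lies near its reversal will be equally small in the later recordings. We can therefore write I_total = I_gly + I_GABA and solve it at one voltage.

1. Hold at −60 mV with the intended solutions, and let the response settle while monitoring series resistance.
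2. Evoke several responses 10 seconds apart, subtract the baseline from each and average them. This gives I_total.
3. Add 2 µM strychnine and repeat. Removing the glycine term leaves I_GABA.
4. Add 10 µM gabazine and confirm that no evoked response survives, so that the two terms account for the signal.
5. Rearrange to obtain I_gly = I_total − I_GABA, subtracting point by point in recordings that stayed stable.
6. Read the peak of each waveform in picoamperes, keeping its sign. Also note the largest excursion in any single sweep, including holding current.
7. Repeat across enough cells to see the range of sizes.

These currents are exactly the quantities requested, and a voltage series would add nothing to them. Report them as somatic currents at −60 mV with 38 mM internal chloride, and choose a gain that keeps the largest excursion comfortably within range.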